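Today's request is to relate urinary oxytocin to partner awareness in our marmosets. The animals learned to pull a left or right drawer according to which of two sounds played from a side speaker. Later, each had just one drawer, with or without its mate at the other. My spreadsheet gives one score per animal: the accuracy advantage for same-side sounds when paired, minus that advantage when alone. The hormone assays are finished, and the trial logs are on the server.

The regression can wait until I know what that score subtracts. These marmosets were taught to pull something on every trial. If they keep doing so alone, balanced trials give 50% accuracy whichever speaker plays. I would be subtracting a guaranteed zero, and might correlate oxytocin with an ordinary spatial bias.

From the logs, I will compute H, the pull rate for the animal's assigned sound, and F, the rate for the other sound, per animal and condition. With the sounds equally frequent, accuracy is (H + 1 − F)/2. If H clearly exceeds F, no retraining is needed.

If both are near one, we must teach go/no-go with a central speaker, rewarding correct waiting as well as correct pulls, and gradually stretch the wait to the full trial. Then we recollect both conditions. A solo effect could emerge and shrink these scores. Reports from different groups disagree, so only our own retest will tell me. Without it, I would have to say that these scores cannot establish partner awareness.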